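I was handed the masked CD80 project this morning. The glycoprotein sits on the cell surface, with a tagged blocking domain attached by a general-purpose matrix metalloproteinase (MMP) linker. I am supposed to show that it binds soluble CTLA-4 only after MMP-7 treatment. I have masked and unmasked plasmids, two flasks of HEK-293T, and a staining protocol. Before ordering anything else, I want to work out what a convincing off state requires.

My linker has to survive two days beside whatever these cells make. That includes MMP-2 and -11, plus MMP-15, -16 and -17 anchored in the same membrane as CD80. Untreated cells could stain almost as brightly as the unmasked control, and I would wrongly blame the blocker. Adding marimastat is tempting, but I should expect leftover binding, and I need a true off state.

I'll start by swapping in a 3C linker of matching length. If both versions bind without enzyme, the blocker needs work. If only the original does, I'll suspect the host and find or make a line missing all five MMPs.

Making it means electroporating Cas9 with fifteen guides, three per gene, sorting single cells, and sequencing every target in each candidate. I should warn the group that this takes several weeks or longer. The clone must produce unmasked CD80 as well as the parent, and any later cell-based readout needs knockout cells too.

For the run itself, I'll transfect near 70% confluence, move to Opti-MEM at 24 hours, and harvest at 48. With staining normalized to expression, my leak is (undigested − mock)/(unmasked − mock). I want it level with the 3C version, and I want MMP-7 to return roughly the unmasked signal. On a western, a faster CD80 band without the tag before digestion would tell me that cutting continues.

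If preliminary data can't wait, I'll run a marimastat series starting at transfection, pick the smallest harmless dose on the background plateau, and wash it away right before a short digest. I'll label those results as incomplete masking.

I can't assume this transfers to CMD80-like constructs or that all five deletions matter. The evidence is slim and other groups' experience varies, so my own controls will have to settle whether it works.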